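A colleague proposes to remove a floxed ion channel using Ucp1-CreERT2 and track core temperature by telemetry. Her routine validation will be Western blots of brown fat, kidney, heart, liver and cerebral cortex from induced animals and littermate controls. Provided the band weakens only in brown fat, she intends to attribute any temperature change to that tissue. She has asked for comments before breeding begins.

Most people would start by blotting a few organs, but blots, like qPCR, leave uncollected tissues untested. One of hers is the choroid plexus, where this line can give Ai9 recombination in a small subset of cells. Whether her channel would be deleted there is an open question. She should add a reporter cross with matching induction, inspect organs widely and disclose any further sites. I would approve the plan once it also includes a sensitive, controlled PCR for the recombined channel allele in plexus DNA, completed before she attributes temperature changes.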